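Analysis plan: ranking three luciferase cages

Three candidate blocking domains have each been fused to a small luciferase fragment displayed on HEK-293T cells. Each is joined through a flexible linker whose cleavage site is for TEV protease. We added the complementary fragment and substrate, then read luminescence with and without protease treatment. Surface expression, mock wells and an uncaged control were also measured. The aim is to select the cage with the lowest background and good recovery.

Taking untreated wells as the intact baseline is standard, but misleads when cells cut the linker themselves. HEK-293T's MMP-2, -11, -15, -16 and -17 can do that to metalloproteinase substrates, even partly under marimastat, making knockouts useful. Reports vary, so check any such linker.

Ours requires TEV protease, which these cells do not make, so the standard comparison in parental cells stands. We will normalize to expression, calculate (untreated − mock)/(uncaged − mock), and select the lowest-scoring cage whose digested signal approaches the uncaged control.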